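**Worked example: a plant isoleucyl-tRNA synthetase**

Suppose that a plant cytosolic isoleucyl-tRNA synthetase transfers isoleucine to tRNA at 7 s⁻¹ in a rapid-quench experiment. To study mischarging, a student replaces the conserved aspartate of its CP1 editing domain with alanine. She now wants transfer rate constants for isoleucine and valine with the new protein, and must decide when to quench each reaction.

Her schedule should accommodate rates from 7 down to about 1.4 s⁻¹. Distance from the synthetic site does not make this substitution harmless to synthesis, and a schedule copied from wild type may miss the plateau, leaving both amplitude and rate poorly defined. Direct evidence for slowed transfer is narrow and the mechanism is unknown, so she should locate the rate experimentally.

She mixes preformed enzyme-bound adenylate with limiting labelled tRNA. Since the wild-type half-life is about 0.1 s, she quenches at 0.3 s and 4 s, or three and forty half-lives. The ratio of background-corrected products, f, gives

k = −ln(1 − f)/0.3 s.

Unchanged transfer would give f near 0.88. If f were 0.4, k would be 1.7 s⁻¹ and the half-life about 0.4 s, calling for samples at 0.1, 0.2, 0.4, 0.8 and 1.6 s.

She fits y = y₀ + A(1 − exp(−kt)), verifies the plateau, and confirms that doubling the enzyme leaves k unchanged. Both amino acids must be measured in the mutant, or its own slowness could pass for discrimination against valine.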